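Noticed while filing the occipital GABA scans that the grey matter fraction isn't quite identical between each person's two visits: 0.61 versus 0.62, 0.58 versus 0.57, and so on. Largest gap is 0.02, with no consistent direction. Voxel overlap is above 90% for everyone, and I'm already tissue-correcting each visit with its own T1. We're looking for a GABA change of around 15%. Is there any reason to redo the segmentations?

No, there's no reason to redo them. Differences of 0.01 to 0.02 with no consistent direction are what you'd expect from slight repositioning and ordinary segmentation variability, and overlap above 90% is good.

Even if grey matter contains twice as much GABA as white matter, your largest gap would shift the estimate by only about 1 to 2%. That is small beside a 15% change, and it adds a little scatter rather than a bias between visits. Correcting each visit with its own T1 is the right approach, so put the overlap and tissue fractions in your methods and carry on filing.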